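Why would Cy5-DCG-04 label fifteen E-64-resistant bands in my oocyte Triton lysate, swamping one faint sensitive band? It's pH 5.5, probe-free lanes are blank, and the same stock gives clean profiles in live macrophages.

The likeliest cause is the probe's ethyl ester, which can label many unrelated proteins in detergent lysates. Live macrophages convert it to the free acid with their esterases, concentrate it in protease-rich endolysosomes and then get washed, so they look much cleaner. Your faint sensitive band is probably the real cathepsin signal.

Hydrolyse some just before use: mix 1 µl of 1 mM DMSO stock, 8 µl water and 1 µl of 100 mM NaOH, leave for one hour in the dark (longer risks the epoxide), and dilute 1:100 into your buffered lysate for 1 µM. The acid's carboxylate probably helps position it in the active site. The benefit may vary between proteases, so compare both forms with and without E-64.

If background persists, suspect abundant yolk proteins in frog or fish oocytes, and check whether the bands follow the major proteins on Coomassie. Then compare your normal reaction with lysate heated before labelling, lysate pretreated with 10 mM NEM (in excess over any DTT), and probe added only after sample buffer. Bands that survive heating don't need enzyme activity, and those also lost with NEM are thiol labelling. Bands in the last lane indicate sticking or reaction during boiling.

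To remove yolk, homogenise gently in cold, detergent-free, low-salt buffer with 250 mM sucrose and spin at about 1,000 g for 10 minutes. Avoid the lipid cap, then add 0.1% Triton to the supernatant. Test the pellet too, since some cathepsin resides in yolk platelets.

Excess probe or too long an incubation is the next suspect. Try 0.03, 0.1, 0.3 and 1 µM for 20 to 30 minutes, each with and without 30 minutes of 20 µM E-64 beforehand. Real targets saturate while background keeps climbing. If the bands arise during boiling, remove free probe by acetone precipitation first.

There may also be little active enzyme, because oocytes store cathepsins as precursors or alongside cystatins. Include 2 to 5 mM fresh DTT, leave out leupeptin and inhibitor cocktails, and try a 30 minute preincubation at pH 4.5 to encourage activation, bearing in mind that this reports activatable enzyme. If the band stays swamped, measure E-64-sensitive Z-FR-AMC cleavage instead.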